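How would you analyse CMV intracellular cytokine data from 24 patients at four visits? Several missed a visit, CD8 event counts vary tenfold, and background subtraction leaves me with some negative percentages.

I would analyse the raw counts with a mixed model, which handles all three problems. Keep one row per tube, with patient, visit, stimulation, cytokine-positive count and total CD8 count. Choose one primary readout beforehand, such as IFN-gamma-positive CD8 cells after pp65 stimulation.

Fit a beta-binomial model, for example in R with glmmTMB, using cbind(positive, total - positive) ~ stimulation * visit + (1 | patient) + (1 | patient:visit), with visit as a factor. Add a patient-level random slope for stimulation if it converges, since CMV responses differ greatly between people. The denominators account for unequal event numbers, and including the unstimulated tubes removes the need to subtract. The interaction tests whether the odds ratio over background changes with time. Also report the estimated stimulated minus unstimulated percentages with confidence intervals, because shifting background alone can move a ratio.

Keep patients who missed visits, without filling in their values. The model remains valid if missingness is explained by the observed data, so find out why they were absent. If illness or CMV reactivation was the reason, test how conclusions change when you assume poor responses at those visits. Set a minimum event count before comparing visits, perhaps 1,000 CD8 events, and repeat the analysis without samples below 10,000.

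Negative percentages are expected when a response is near zero. Keep them in summaries, since setting them to zero biases the mean upwards, but inspect the gating for any large ones. Plot each patient's subtracted values over time on an arcsinh axis, which accommodates negatives. For responder calls, use a one-sided Fisher's exact test against the paired control, with multiplicity correction and a minimum effect such as twice background and 0.05 percentage points above it.

If the count model will not fit, a linear mixed model on arcsinh-transformed differences is a reasonable fallback. With 24 patients, stick to one or two covariates and control the false discovery rate across secondary readouts.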